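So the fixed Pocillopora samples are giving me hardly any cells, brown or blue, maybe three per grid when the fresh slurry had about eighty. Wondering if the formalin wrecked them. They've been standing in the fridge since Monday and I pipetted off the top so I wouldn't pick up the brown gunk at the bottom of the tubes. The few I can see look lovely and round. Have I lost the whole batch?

Almost certainly not. The brown gunk is your cells. Symbionts sink readily, so after standing since Monday they are at the bottom and you have been sampling the nearly empty liquid above. The round ones you can see suggest the formalin preserved them well.

Vortex one tube for about 30 seconds, or pipette up and down until no sediment remains, then load straight away from the middle. You should be back near eighty per grid, allowing for dilution by the fixative and dye. Mix again before every load, since they start settling within minutes.

If counts are still low or jumpy, put a little sediment on a slide, where you will probably find cells trapped in mucus. Pass the suspension five to ten times through a 21 to 23 gauge blunt needle, wearing gloves and eye protection and working in the hood. For stubborn clumps, use a small pestle or glass homogenizer. Avoid filtering them out, as you would lose cells with them.

If you removed only a few microlitres for counting, the effect is negligible. If you drew off a substantial volume, the remainder is now more concentrated, so top it up to the original volume with the same fixative solution, or multiply your count by the remaining volume divided by the original. Then recount any tubes you sampled from the top.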